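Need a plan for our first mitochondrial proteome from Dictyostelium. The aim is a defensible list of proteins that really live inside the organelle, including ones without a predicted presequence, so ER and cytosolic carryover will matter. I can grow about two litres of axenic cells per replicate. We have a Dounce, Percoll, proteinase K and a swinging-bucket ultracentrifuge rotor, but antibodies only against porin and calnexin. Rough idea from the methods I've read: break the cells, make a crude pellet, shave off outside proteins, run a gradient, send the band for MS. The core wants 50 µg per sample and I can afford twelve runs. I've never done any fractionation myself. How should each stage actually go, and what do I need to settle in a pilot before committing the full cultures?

I'd run four biological replicates of three samples: crude mitochondria, gradient-purified mitochondria and purified mitochondria after proteinase K. Enrichment plus protection makes the list defensible, since ER lumen proteins also resist protease. Shave after the gradient, because digestion can make intact mitochondria band denser, probably by releasing attached light membranes. Dictyostelium may not shift, but if you prefer to shave first, pilot treated and untreated gradients with a 50% Percoll cushion to locate the band.

1. Harvest at 2 to 4 million cells/ml (500 g, 5 minutes). Wash and resuspend in five pellet volumes of 250 mM sucrose, 20 mM HEPES pH 7.4, 1 mM EGTA and protease inhibitors, including E-64. Keep everything cold.
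2. Dounce to about 80% breakage, checking microscopically every ten strokes. If cells resist, push them through a 5 µm polycarbonate filter.
3. Clear twice at 800 g for 5 minutes, then pellet at 10,000 g for 15 minutes. Save some as your crude sample.
4. Layer onto 30% Percoll in the same isotonic buffer and spin at 95,000 g for 30 minutes, braking gently. Collect the mitochondrial band, usually the lower one, dilute tenfold and wash twice without inhibitors.
5. Split at 1 mg/ml. Give half proteinase K for 20 minutes on ice and mock-treat the rest. Add 2 mM PMSF to both, wash and heat immediately in the core's lysis buffer.
6. Call proteins internal if they co-enrich with known mitochondrial proteins and resist digestion in at least three replicates. Normalise protection to known matrix proteins, and list enriched but sensitive proteins as surface candidates.

Pilot with 300 to 500 ml. Blot every gradient fraction for porin and calnexin, and adjust the Percoll concentration if they overlap. Confirm that scaling up would give 100 µg per sample, leaving a margin.

Also titrate proteinase K at 10, 50 and 100 µg/ml, with and without 1% Triton. Porin resists digestion, so use streptavidin to detect biotinylated matrix carboxylases. Choose the highest dose that spares them unless Triton is present. Aim for over 90% citrate synthase latency, and assay catalase and acid phosphatase, since your antibodies miss peroxisomes and lysosomes.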